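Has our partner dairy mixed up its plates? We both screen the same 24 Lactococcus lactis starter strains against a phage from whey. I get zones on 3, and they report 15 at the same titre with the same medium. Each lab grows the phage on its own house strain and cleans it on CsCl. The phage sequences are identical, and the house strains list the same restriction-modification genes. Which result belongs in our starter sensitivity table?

Results like these can arise because a phage carries the imprint of the cell that made it. Its DNA may be methylated differently in each house strain, altering which starters can restrict it. Spot ranges can differ severalfold between producing strains, even from around 10% to 70%, so both labs may be right.

Standard sequencing does not read those marks, CsCl does not strip them, and shared genes need not be equally active.

Swap house strains and grow one purified plaque isolate on each. Spot the two stocks together at matched titre on triplicate lawns, noting clear, turbid or no zones. Then passage each stock through the opposite strain and repeat. If the pattern follows the most recent host, the effect is reversible and non-genetic. Methylation remains a hypothesis until you compare modifications in native phage DNA.

For disputed starters, plate dilutions and divide the titre on each by the titre on a common reference strain, since a zone alone does not prove replication. Give your table one column per producing strain, and do not treat your 21 negatives as generally resistant.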